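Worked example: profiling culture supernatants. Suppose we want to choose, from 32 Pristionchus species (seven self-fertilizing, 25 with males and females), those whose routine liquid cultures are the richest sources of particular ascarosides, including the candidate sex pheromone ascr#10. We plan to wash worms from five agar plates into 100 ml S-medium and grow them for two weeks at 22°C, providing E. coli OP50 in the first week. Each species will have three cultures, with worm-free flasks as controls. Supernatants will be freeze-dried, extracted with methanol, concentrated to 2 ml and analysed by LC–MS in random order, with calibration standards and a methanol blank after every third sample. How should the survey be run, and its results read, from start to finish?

Your selfing cultures may contain roughly 1% males or fewer, against up to half in the outcrossers, so a male-made compound could be fiftyfold scarcer or undetectable. That would undermine a claim that a species cannot make ascr#10. However, you are choosing productive routine cultures, and one with few males and little ascr#10 really is a poor source.

Food will probably run out in week two, but ascarosides accumulate in the medium, and any starvation effect belongs to the yield you are comparing. Salt deserves a check: 100 ml holds roughly 1.5 g, although methanol leaves most behind. Your fiftyfold concentration turns 10 nM into about 0.5 µM, normally easy to detect. Modest ion suppression could swap close neighbours but is unlikely to erase tenfold differences.

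Run the survey as planned, with consistent feeding, recording worm density and stages at harvest. Clarify and extract equal volumes, confirm identities by retention time and fragmentation against standards, and dilute anything above the calibration range. Spike a few extracts to check suppression, and use the flasks and blanks to exclude background and carryover. Rank species by amount per litre for each ascaroside, choose the consistently high producers, and report negatives as not detected under these culture conditions.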